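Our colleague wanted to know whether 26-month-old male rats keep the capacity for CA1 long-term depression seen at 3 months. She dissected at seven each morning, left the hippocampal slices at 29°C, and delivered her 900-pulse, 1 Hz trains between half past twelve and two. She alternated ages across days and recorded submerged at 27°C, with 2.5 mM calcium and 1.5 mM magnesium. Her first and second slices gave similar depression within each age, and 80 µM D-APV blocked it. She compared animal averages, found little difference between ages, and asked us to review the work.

The most important step is to subtract the dissection time from the time of each train. Here that gives five and a half to seven hours for both ages, so her comparison can proceed as she made it.

That subtraction matters because LTD at 1 Hz develops over the hours after slicing, and more slowly in aged tissue. When trains fall around three to five hours, old slices can look impaired beside equally rested adult slices and then catch up later. Her recordings all lie beyond that stretch. The agreement between her first and second slices also fits with both ages having levelled off, which is reassuring because the recommended timing comes from a single laboratory. Her temperatures and her calcium/magnesium ratio of about 1.7 are suitable as well. She has no need to repeat the recordings or correct them for time.

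The ordinary analysis should be written up in these steps.

1. Exclude drifting baselines by one rule for both ages, requiring at least 10 minutes of stable recording after the slice has settled.
2. Express each slice's LTD as 100 × (1 − mean slope 30–40 minutes after the train / mean baseline slope).
3. Average the slices from each rat, as she did, so that the animal is the unit of analysis.
4. Compare those averages with a two-sample test, and give the age difference with its confidence interval. The interval shows how large a loss remains compatible with her data.
5. Present the D-APV recordings as evidence of NMDA receptor dependence.
6. State the holding conditions and the interval from dissection to train in the methods.

Provided that the confidence interval is reasonably narrow, we agree that the capacity for LTD is largely preserved in her aged slices. She should keep the claim at that level, since slice capacity does not establish how readily LTD occurs in a living rat.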